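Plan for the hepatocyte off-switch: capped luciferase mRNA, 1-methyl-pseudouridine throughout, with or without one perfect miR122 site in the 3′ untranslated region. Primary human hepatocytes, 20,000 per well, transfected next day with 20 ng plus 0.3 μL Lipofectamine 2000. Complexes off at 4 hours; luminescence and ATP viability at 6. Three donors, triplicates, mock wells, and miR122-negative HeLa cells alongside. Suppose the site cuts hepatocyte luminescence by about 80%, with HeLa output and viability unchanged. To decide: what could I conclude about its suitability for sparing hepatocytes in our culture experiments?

One concern is that the added sites could occupy enough miR122 to release its natural targets, which a six-hour ATP reading would miss. Roughly, 20 ng of a 2 kb transcript is 2 × 10¹⁰ molecules, or a million offered per cell. Most remain outside or trapped in endosomes. If around 1% reaches the cytosol, each cell receives about 10,000 sites over several hours, against something like 100,000 miR122 molecules and an already large pool of natural sites.

A perfect site is also cleaved by Argonaute 2, which releases the fragments and acts again. Even a few cycles per hour would provide ample capacity. Meaningful competition would need far greater delivery or persistent binding, as with bulged sponge sites, so it is unlikely at this dose.

Timing affects the size of the result. Some transcripts are translated before cleavage, and their luciferase lasts for hours, so a 20% residual signal need not mean that miR122 has been saturated. Unchanged HeLa output argues against an intrinsically poor transcript, and unchanged viability argues against cell loss.

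The result would support the site as a working off-switch for these cultures, giving about fivefold lower hepatocyte expression at this dose and time while preserving expression in miR122-negative cells, without acute toxicity. It is suitable wherever a residual of about 20% is tolerable. A payload harmful at low levels, much higher doses or older cultures with declining miR122 would need a separate check.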